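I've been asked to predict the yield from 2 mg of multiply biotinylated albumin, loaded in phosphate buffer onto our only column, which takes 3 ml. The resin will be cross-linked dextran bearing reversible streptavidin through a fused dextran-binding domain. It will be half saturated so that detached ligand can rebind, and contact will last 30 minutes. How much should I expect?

This attachment method is attractive for how well each molecule works, yet my yield depends on the total in a confined space. Anchors that improve presentation can also limit packing, probably through their own bulk.

Here saturation means only about 5 nmol of tetramer per ml, and we will use half. So 2.5 nmol/ml × 1.5 albumins × 66 kDa ÷ 1,000 gives about 0.25 mg/ml. I expect at most roughly 0.75 mg, with most of the sample lost during loading.

I'll recommend agarose amine-coupled at 1 mg/ml. Its 15 nmol/ml, multiplied by a poorer one albumin per tetramer, gives about 1 mg/ml, twice what even saturated fusion resin offers. Three millilitres should take our 2 mg comfortably. I'll verify capacity with an overloaded column and assay the eluate before promising a yield.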